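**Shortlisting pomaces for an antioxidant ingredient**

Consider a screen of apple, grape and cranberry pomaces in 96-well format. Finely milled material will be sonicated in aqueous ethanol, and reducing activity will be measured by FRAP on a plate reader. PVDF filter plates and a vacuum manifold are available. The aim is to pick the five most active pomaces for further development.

A quick ranking of filtered extracts could confuse low activity with a large loss during preparation. In cloudy sea buckthorn juice, clarifying before the reaction lowers FRAP and ABTS readings, and reduces Folin readings by around a fifth to a third. Whether pomace on PVDF behaves similarly has to be tested.

Let A be the result when filtration follows the reaction, and B the result when it comes first. Write B = rA. Ranking by B is sure to reproduce ranking by A if r is constant, but in that juice the Folin gap varies by sample. Since the reader needs clarity only at measurement, you can obtain A directly: react the suspension, filter into a clean plate and read.

To estimate r, run both orders in triplicate on extracts representing each fruit. Send standards and reagent blanks through PVDF too, and subtract sample blanks without colour reagent. This tests dependence on order without establishing which value is true.

If r is indistinguishable from one throughout, use the faster workflow. If it falls below one, select your five pomaces by A.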